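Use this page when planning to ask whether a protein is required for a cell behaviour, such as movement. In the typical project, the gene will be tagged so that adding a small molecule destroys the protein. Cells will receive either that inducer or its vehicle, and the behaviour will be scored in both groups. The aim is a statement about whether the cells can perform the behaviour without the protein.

1. Choose a degron with a short epitope such as HA, unless you need fluorescence. You will forgo live imaging and fluorescence checks of depletion in single cells. The reason is that a tag can erase the difference you want to measure. In at least one Toxoplasma line, an mNeonGreen degron on CDPK2A reduces gliding in 3D Matrigel, and auxin causes no further reduction. With HA, the baseline is normal and auxin roughly halves the fraction moving. For other proteins and systems, this choice is a precaution whose benefit has yet to be shown.

2. Confirm depletion in your own line, for example by immunoblotting for the epitope. For Toxoplasma, begin with 500 µM IAA for 3 hours. This establishes that the protein goes away, but does not establish that the cells behaved normally beforehand.

3. Set up four groups: parent with vehicle, parent with inducer, tagged line with vehicle and tagged line with inducer. Use at least three biological replicates. The untagged parent reveals both the cost of tagging and any effect of the inducer itself. Include it with short tags too, since even HA-tagged CDPK2A parasites make smaller plaques and lose to wild type in competition.

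4. Use the exact assay on which your claim will rest. The fluorescent CDPK2A line still responds in ionophore-induced egress, plaque formation and competitive growth, so success elsewhere is no substitute. For gliding, score the fraction moving, because speed misses the defect.

5. Keep the line if it matches the parent when uninduced, or if induction affects it more than the parent. Report that a low baseline may understate the effect. A fluorescent line that passes needs no replacement for that assay.

6. If the line starts low and shows no such response, record the result as inconclusive, and do not call the protein dispensable. Rebuild with a short epitope or, if it already has one, use an independent perturbation.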